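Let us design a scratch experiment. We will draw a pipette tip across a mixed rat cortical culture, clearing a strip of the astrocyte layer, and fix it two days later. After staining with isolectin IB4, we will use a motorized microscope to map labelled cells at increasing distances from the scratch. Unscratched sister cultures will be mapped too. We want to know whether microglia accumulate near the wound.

Picture a map with a dense band of bright cells along the edge. You would be tempted to say that microglia had gathered or divided there. But you could get the same picture from evenly spread microglia, if those near the edge had simply rounded up.

That is because, in fixed rat cortical cultures with astrocytes, IB4 brightly labels only the round microglia. The ramified ones barely stand out. Perhaps they bind less lectin, or perhaps the stain is too insensitive for thin cells; that is unsettled. In either case, your map mixes up number and shape.

So build the map with an antibody that shows both forms, Iba1 or CD11b. Fix in 4% paraformaldehyde for 25 minutes, permeabilize in 0.1% Triton X-100, and block for two hours in 2% donkey serum. Incubate with anti-Iba1 at 1:800 overnight at 4°C, follow with a Cy3 secondary for one hour, and add FITC-IB4. Stain scratched and unscratched sisters together, and keep the microscope settings fixed.

Next, sample random fields at each distance. On coded images, count the round, IB4-bright cells, using constant size and intensity limits. Then reveal Iba1 and count every positive cell, whatever its shape, noting those the lectin missed. Do this near the wound, far from it and in the controls, because the share missed can differ wherever shape differs. You could trust lectin totals only if the two stains marked the same cells throughout.

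Now plot both counts against distance. If round cells peak at the edge while the Iba1 total stays flat, you have a shift in shape without accumulation. If the Iba1 total peaks too, there really are more microglia there, although the count won't say whether they migrated or divided. Decide the question of accumulation from the Iba1 curve.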